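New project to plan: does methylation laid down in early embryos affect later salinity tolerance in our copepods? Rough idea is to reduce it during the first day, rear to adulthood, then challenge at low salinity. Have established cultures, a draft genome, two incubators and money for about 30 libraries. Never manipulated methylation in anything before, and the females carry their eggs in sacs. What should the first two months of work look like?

Spend these two months finding out whether you can lower embryonic methylation and still rear healthy adults. Save most of the libraries until you can.

In weeks one and two, search the genome for DNMT1, DNMT3 and UHRF1, and measure 5mC by mass spectrometry in embryos and gut-cleared adults. Some copepods have very little, which would change the project. Also run adults through five or six salinities to find one giving about 50% survival at 48 hours, scoring sexes separately.

Meanwhile, remove freshly laid sacs with fine needles and see whether they hatch in multiwell plates. That lets you time exposure without dosing the mother. If they won't, treat carrying females and remove them at hatching, accepting possible maternal effects.

In weeks three to five, pilot 24-hour exposures side by side: GSK-3484862 at 1 to 30 µM, including 5 µM, zebularine at 10, 25, 50 and 100 µM, and decitabine at roughly 0.01 to 10 µM. The last two are cytidine analogs, which vary unpredictably between species and can damage embryos while barely lowering methylation. GSK isn't incorporated into DNA and is generally less toxic, but may not work in copepods. Use about ten sacs per condition, keep DMSO constant at 0.1% or less, and renew decitabine every 8 to 12 hours. Score hatching and measure 5mC in at least three independent pools of nauplii, checking beforehand how many give enough DNA. If nothing changes, suspect poor penetration and try opening the sacs or dosing females during egg maturation.

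In weeks six to eight, rear the best conditions, recording survival, development time and whether the methylation loss persists. Challenge any adults alongside controls at normal salinity, since sickly animals will look less tolerant. I'd proceed with a reproducible drop and near-normal survival, even if the drop is modest, though that makes a negative tolerance result less informative. Failing that, vary embryonic salinity and ask whether methylation and adult tolerance shift together.

For the main experiment, budget 24 methylation libraries for treated and vehicle groups, sampled as nauplii and unchallenged adults, with six independent replicates. That leaves six for pilots and repeats. Check that this replication can detect the loss you saw in the pilot. Spread every treatment across both incubators.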